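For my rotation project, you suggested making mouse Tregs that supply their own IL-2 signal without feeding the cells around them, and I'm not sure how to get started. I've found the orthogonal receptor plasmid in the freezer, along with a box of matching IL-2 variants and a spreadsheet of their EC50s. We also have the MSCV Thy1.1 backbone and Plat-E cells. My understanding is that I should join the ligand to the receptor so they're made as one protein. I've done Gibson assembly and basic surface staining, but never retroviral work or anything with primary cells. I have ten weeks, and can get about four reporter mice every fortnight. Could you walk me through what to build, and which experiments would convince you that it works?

Yes, make one protein: signal peptide, orthogonal IL-2, a linker, then orthogonal IL-2 receptor beta without its own signal peptide. Clone it into MSCV Thy1.1. Pick three variants with minimal activity on the normal receptor, spanning your EC50s and including one that looks too weak. Once tethered, a weak variant can sustain signaling while a potent one barely signals, possibly because tight binding gets the receptor degraded. Weaker won't always win, and the best linker depends on the ligand, so build each with both (GGGGS)4 and a 26-residue linker from CD25's disordered extracellular region. Your controls are empty vector with and without IL-2, receptor alone and secreted normal IL-2.

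Spend three weeks cloning and practicing transduction on ordinary CD4 cells with an experienced labmate. Transfect Plat-E cells and collect fresh virus at 48 hours. Sort reporter-positive Tregs, expecting roughly half a million per mouse, and activate with CD3/CD28 beads and 2,000 IU/mL IL-2. Two days later, spin them with virus on RetroNectin at 1,000 g for 90 minutes at 32°C. Expand for three days, then remove the beads and wash well.

Three results would convince me. First, Thy1.1-positive cells retain phosphorylated STAT5, the IL-2 signal, after a night without cytokine. Second, their share rises between days one and five, and they outnumber receptor-only controls while keeping Foxp3 and suppressive activity. Rank constructs on this, since an early signal doesn't guarantee survival. Third, untransduced cells in the same well gain neither signal nor survival, although they do beside the secreting control. Aim for three independent preps.

Test your staining early, because methanol fixation can destroy reporter fluorescence. If nothing signals, check surface expression of the fusion itself, then try a weaker variant or a longer linker.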